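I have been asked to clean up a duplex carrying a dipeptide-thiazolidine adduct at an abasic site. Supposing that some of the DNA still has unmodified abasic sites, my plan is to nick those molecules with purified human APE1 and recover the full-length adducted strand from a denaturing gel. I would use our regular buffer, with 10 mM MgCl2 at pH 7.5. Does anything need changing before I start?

I should keep the magnesium at 10 mM. At that level APE1 cuts ordinary abasic sites readily and barely touches the dipeptide adduct. This would mislead me if I were asking whether APE1 can incise the adduct, since it does so slowly at 0.1 mM MgCl2 and pH 6.8. But my job is to remove the contaminant and spare the adduct, so that selectivity is exactly what I want. I will digest in the regular buffer, follow an abasic control to completion, and recover the uncut strand without heating it.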